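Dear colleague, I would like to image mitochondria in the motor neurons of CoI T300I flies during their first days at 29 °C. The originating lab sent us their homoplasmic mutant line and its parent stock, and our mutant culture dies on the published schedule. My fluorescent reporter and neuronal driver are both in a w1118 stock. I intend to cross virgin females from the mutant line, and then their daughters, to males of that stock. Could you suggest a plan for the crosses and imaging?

Your crossing scheme is sound, and you can go ahead with it.

The time to worry about w1118 is when it supplies the mitochondria for a newly made T300I allele. The w1118 tested has proline at CoIII position 109, which suppresses the heat lethality seen with leucine. In that situation, one must first find a donor matching the original mtDNA.

Here, the mothers in every generation descend from the original mutant. They pass on its entire mitochondrial genome, while your w1118 males contribute only nuclear genes. Their CoIII variant never enters the line, so no donor search is needed.

I would proceed as follows.

1. Make the crosses at a permissive temperature, selecting daughters that carry the driver and reporter.
2. Cross parent-stock females to the same males for the same number of generations to obtain matched controls.
3. Shift a few vials of young adults to 29 °C to settle your imaging times.
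4. Image both groups before the shift and daily afterward, concentrating on the first three days, since mutants should die within five.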